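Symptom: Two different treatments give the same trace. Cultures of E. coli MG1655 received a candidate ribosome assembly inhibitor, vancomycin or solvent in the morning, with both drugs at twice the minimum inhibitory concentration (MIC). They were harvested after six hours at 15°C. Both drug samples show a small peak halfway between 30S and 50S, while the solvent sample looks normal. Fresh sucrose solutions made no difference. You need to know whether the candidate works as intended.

Particles with different origins can sediment at the same place. Real 50S precursors run near 40S, but so can material that appears after roughly one doubling in vancomycin at this temperature. Your control may therefore be behaving normally, and these traces neither establish nor exclude an assembly block. Lysis is a proposed source of the vancomycin particle, but evidence is scant, so test other drugs or conditions individually.

Remedy: Replace the single harvest with a time course, then characterize whatever appears first.

1. Confirm the MICs and doubling time at 15°C. Keep all three treatments at every harvest, and add tetracycline, since translation inhibitors can also create abnormal particles.

2. Supply [14C]-uridine together with the drugs. Collect at about 1%, 15% and 100% of a doubling, and measure radioactivity and A260 across each gradient. This step matters most. An assembly block can reveal itself within minutes, while a peak seen only at the end may reflect injury.

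3. Check for falling turbidity and RNA in the medium. Once lysis or the vancomycin peak appears, restrict comparisons to preceding harvests.

4. Determine immature/total for each rRNA by primer extension of its 5′ end. Use the corresponding solvent fraction as the reference, because normal 30S peaks hold far more unprocessed 16S than 70S peaks do. Identify the subunit from absolute 16S and 23S quantities.

5. Measure proteins by mass spectrometry with 15N-labeled ribosomes as the standard. Degradation can also remove late-binding proteins, so seek factors such as DeaD and RbfA, which mature ribosomes lack.

6. Remove the drug and add a 1000-fold excess of unlabeled uridine. Allow about three hours for label to reach mature particles. Run a solvent chase as well, since residual label can enter ribosomes for around half an hour.

7. Assay bulk translation, cell-free translation and ribosomal protein synthesis above the MIC.

An early particle that has precursor composition and can mature, with translation intact, supports the candidate's intended action.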